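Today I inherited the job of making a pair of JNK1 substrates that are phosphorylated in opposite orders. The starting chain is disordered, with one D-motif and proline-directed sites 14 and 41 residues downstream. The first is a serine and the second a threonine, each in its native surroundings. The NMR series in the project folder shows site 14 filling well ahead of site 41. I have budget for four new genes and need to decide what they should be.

Above all, I need to match the flanks and then exchange serine and threonine. It is tempting to credit site 14's lead to proximity, but it also has the faster acceptor and different neighbours. JNK1 is fairly indifferent to spacing over this span, so linker variants would probably waste my budget.

Two genes will therefore have identical flanks at both sites, one with serine first and one with threonine first. I will retain the prolines. Neither site goes upstream, where it might never finish.

I will assign peaks through single alanine mutants made by mutagenesis, fit p(t) = 1 − exp(−kt), and check for completion, lags and altered rates in those mutants. Each construct needs its own r = k_fast/k_slow. At r = 2, the late site is already 68% occupied when the early one reaches 90%, so I want something nearer 10.

Mostly one scaffold supports this, and other labs report mixed results, so I must test the reversal. If it fails, my spare genes will exchange whole segments, flanks included.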